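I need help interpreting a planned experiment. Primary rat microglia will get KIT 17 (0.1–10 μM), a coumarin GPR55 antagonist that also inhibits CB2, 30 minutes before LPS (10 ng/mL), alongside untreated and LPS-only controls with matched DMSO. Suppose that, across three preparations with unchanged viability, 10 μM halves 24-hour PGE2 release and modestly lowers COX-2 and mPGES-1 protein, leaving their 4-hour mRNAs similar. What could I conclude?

You could conclude that 10 μM KIT 17 reduces LPS-induced PGE2 release from rat microglia, with modestly less of two enzymes that make it. Matched DMSO and unchanged viability make solvent effects and cell loss unlikely explanations.

Lower protein with similar mRNA is compatible with altered translation or protein turnover, although one 4-hour sample could miss a later transcriptional change. Reduced enzyme activity or arachidonate supply could also contribute to the fall in PGE2.

The effect belongs to the compound, and its receptor remains unidentified, because CB2 or another target could be involved at 10 μM. To attribute it to GPR55, test whether it disappears in GPR55-deficient microglia.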